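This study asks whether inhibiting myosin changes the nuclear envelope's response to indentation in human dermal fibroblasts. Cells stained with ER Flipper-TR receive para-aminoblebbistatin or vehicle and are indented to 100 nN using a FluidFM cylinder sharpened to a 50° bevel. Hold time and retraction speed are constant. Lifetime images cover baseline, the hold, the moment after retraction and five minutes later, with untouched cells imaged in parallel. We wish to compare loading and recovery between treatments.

Interpretation. Retraction will be treated as unloading. That assumption would be unsafe after deep indentation with a pyramid, whose removal appears to impose fresh stress and drive ER and envelope lifetimes above their indented levels. Pyramids can also obscure cytoskeletal drug effects. All cells here are indented with a sharpened cylinder, which acts more locally and is not expected to produce that rise, so the conventional analysis applies.

Measurements. We will extract the long lifetime from a two-exponential reconvolution, with the short component fixed per image. Envelope, ER and contact site will be kept separate.

Outcomes. The primary outcome is envelope lifetime during the hold minus baseline. Recovery is each post-retraction lifetime minus the final held value. Little change or a small decline is anticipated in the first frame, though published experience across cell types is limited and our own traces will show the size.

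Comparison. We will report drug minus vehicle differences with confidence intervals, accounting for cells sharing a dish and for drift in untouched cells. Changes will be described as altered lipid packing consistent with altered tension.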